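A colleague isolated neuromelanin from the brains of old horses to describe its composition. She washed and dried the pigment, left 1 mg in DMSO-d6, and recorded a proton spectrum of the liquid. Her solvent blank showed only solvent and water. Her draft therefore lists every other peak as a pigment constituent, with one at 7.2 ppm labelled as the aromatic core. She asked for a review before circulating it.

The assignments are premature. Even washed pigment carries loosely associated compounds, which a blank cannot reveal. Only about 5% of neuromelanin dissolves, so traces look prominent. That estimate comes from one brain region and may differ in horses.

Keep the pellet and extract it two or three more times. For each round, stir very slowly in 0.7 mL of fresh DMSO-d6 for 48 hours, without sonication, then centrifuge and take the clear supernatant. Record every extract identically, with WATERGATE water suppression and about 8,000 scans at 400 MHz.

Watch which peaks survive. In neuromelanin, the 7.2 ppm peak typically washes out, as do those at 3.7, 4.6 and 5.5 ppm, while dolichol signals at 1.6, 2.0 and 5.1 ppm persist. Then record a water-suppressed diffusion (DOSY) spectrum, and suspect anything moving faster than the 5.1 ppm signal.

Assign only peaks that pass both checks, confirming them by COSY and HSQC. The revised draft will probably describe mostly lipids, because the proton-poor melanic core is effectively invisible.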